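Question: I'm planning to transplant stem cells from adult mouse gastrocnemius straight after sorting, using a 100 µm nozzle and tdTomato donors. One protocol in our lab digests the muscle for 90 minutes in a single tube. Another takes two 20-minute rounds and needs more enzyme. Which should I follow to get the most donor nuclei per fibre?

Best answer: The difference that counts is how long living cells endure extraction before you ask something of them. They sense the upheaval, and their reaction can leave them less resilient. T cells digested out of the brain's outer membrane reportedly survive subsequent stimulation poorly, possibly for that reason. For you, the subsequent demand is engraftment, and stressed cells will contribute fewer nuclei than they could have.

Follow the second protocol, putting the first round's cells on ice. Don't rely on speed alone, though, which hasn't been shown to improve grafts by itself. Digestion activates p38 and JNK even within 40 minutes, harming survival and engraftment in cells that never see a dish. Block both from harvest through sorting with freshly added 10 µM SB202190 plus 2.5 µM SP600125, dropping to one-tenth strength only in harvest buffer and washes.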